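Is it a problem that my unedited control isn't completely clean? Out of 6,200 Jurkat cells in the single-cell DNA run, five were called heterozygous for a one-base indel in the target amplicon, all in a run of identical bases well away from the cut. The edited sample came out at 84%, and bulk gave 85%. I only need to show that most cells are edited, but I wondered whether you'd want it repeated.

No, I wouldn't repeat it. Five cells in 6,200 is 0.08%, and a one-base indel in a run of identical bases is typical of polymerase slippage during amplification. Jurkat cells are also deficient in mismatch repair, so a few could carry a real spontaneous change there. Neither explanation involves editing, and you don't need to tell them apart. Your 84% is about a thousand times that background and agrees with the bulk result.

There are just a few things I'd do when writing it up:

- Count only indels that overlap a small window around the cut, such as five bases either side, and apply the same rule to both samples. That should remove these five calls and barely move the edited figure.
- Report the control as it came out, noting that the calls lie in a homopolymer away from the cut.
- State whether the 84% refers to alleles or to cells with at least one edited allele. Bulk sequencing measures alleles, so that is the figure to use for a direct comparison, although either supports your claim.

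A stacked bar of unedited, partly edited and fully edited cells for each sample, with the bulk figure in the legend, will be enough to show that most cells are edited.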